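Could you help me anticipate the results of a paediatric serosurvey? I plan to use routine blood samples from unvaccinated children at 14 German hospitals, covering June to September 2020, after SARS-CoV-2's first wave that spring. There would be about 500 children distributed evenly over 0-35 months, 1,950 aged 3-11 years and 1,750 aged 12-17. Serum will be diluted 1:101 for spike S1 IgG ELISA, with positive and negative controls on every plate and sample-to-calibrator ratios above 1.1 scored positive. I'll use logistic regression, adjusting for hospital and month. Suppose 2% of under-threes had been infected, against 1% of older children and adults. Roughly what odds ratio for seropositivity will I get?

Infection rates of 2% and 1% give an odds ratio of about 2.0, so I need to consider what separates seropositivity from infection.

Maternal IgG comes to mind first. Only about a sixth of the youngest group, roughly 80 babies, are under six months old, and at most about 1% of their mothers would have been infected before delivery. That adds less than one positive to the ten or so infected children, which is too little to change the picture.

Then I consider false positives, which add to both groups and pull the ratio towards one. Assuming roughly 90% sensitivity and 99.5% specificity, I get about 2.3% positive in under-threes and 1.4% in older children, an odds ratio near 1.7. Specificity of 99% would give about 1.5, and 99.8% about 1.8. The excess is softened but keeps its direction.

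I'd therefore expect an odds ratio a little under two, roughly 1.7, for under-threes against older children, with adjustment changing little if ages are similarly spread across hospitals and months. It will rest on about 11 positives against 52, so the 95% interval will be roughly 0.9 to 3.2 and may well include one despite the real difference.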